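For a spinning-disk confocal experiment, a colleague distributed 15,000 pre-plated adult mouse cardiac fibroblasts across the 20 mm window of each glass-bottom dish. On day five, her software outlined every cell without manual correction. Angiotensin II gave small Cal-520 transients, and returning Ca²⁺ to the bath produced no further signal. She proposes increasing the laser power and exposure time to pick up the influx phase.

Seed the next batch as a compact patch before adjusting the optics. Place 10,000 cells in 10 µL on the dry window, keeping the drop within about 6 mm. Incubate humidified for one to two hours, then gently add 1–2 mL of medium. Her current dishes start near 50 cells/mm², where these fibroblasts turn myofibroblast-like and can lose measurable entry. Brighter illumination cannot restore that response. She should aim above roughly 300 cells/mm², confirm that this provisional target works in her dishes, and measure small regions inside cells near the center.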